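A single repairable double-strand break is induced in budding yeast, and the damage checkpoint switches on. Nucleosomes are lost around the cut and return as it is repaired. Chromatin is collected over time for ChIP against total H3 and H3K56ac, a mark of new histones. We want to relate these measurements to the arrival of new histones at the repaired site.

Let A be local H3K56ac, D its deposition rate, k the deacetylation rate constant and e the eviction rate constant. Then dA/dt = D − (k + e)A, so A approaches D/(k + e). Large k hides even substantial deposition. Sirtuins apparently keep k large despite checkpoint activation, leaving H3K56ac per H3 roughly flat.

Therefore, lower k with 25 mM nicotinamide from before reassembly onward. Follow (H3K56ac IP/input)/(H3 IP/input) closely around repair, because the rise is transient. Fast removal is only inferred, so check against an untreated culture and an uncut locus.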